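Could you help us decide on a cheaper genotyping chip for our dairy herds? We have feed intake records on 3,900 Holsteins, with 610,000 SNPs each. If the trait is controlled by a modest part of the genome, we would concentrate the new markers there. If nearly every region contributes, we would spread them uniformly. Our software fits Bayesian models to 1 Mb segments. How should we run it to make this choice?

Your choice hinges on P, the fraction of segments with effects. At your density, a common effect variance can falsely suggest that nearly all contribute, while segment-specific variances tend to hand back your starting value.

Keep about 50,000 evenly spaced SNPs, which leaves the true P unchanged, and estimate it with a common variance, starting from both 0.04 and 0.4. Hold P at that posterior mean while fitting the complete panel to choose regions. Validation is thin, so before ordering chips, check that this recovers known proportions simulated on your cows' genotypes.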